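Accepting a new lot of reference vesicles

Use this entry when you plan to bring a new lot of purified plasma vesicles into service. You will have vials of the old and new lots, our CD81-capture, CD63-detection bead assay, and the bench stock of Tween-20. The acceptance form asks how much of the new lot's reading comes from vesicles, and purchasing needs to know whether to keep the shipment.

The customary calculation subtracts a Tween-treated reading from an untreated one, but it can fail a good lot. Tween-20 can raise the reading, making the apparent vesicle share negative. Evidence comes from just one commercial plasma standard, so check the incoming material.

1. Divide one vial into an untreated portion, portions in 1%, 5% and 15% Tween-20, and portions sonicated cold for 5 and 20 minutes. Long sonication can approach background where detergent fails.
2. Load equal amounts in replicate, giving blanks and calibrators their samples' detergent level, so buffer effects aren't mistaken for lot quality.
3. Discard any treatment whose blank-corrected signal holds or climbs. Anything displaying both proteins registers, so persistence doesn't condemn the lot.
4. Where signal nears the blank, measure CD81 and CD63 individually, because ruined epitopes would also silence the assay.
5. If nothing clears the signal while sparing both proteins, hold the lot and try altered sonication or a stronger detergent, since you still lack a valid control.
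6. Once a treatment passes, use the signal it removes to compare lots and decide on the shipment.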